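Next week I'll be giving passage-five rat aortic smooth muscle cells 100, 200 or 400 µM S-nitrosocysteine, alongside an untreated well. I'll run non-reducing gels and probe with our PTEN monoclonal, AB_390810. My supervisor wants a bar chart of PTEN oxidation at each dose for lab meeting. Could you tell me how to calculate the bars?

Bars calculated as oxidized/(oxidized + reduced) would understate oxidation, because your antibody detects oxidized PTEN poorly in this experiment. The protein is still there, and DTT brings back the reduced band. Run equal portions of every lysate with and without DTT on one gel. Normalize to total protein, never to summed PTEN. Confirm that the summed bands without DTT fall short of the DTT signal and that DTT restores the control level. Then chart 1 − (treated reduced band/untreated reduced band) from the no-reductant lanes, labeled as loss of reduced PTEN, an uncalibrated oxidation index.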